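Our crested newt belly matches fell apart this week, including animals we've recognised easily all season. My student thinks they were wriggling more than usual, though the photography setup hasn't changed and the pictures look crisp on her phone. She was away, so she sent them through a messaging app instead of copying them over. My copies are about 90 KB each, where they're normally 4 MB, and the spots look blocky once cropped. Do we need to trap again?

You almost certainly don't need to trap again. A drop from 4 MB to 90 KB means the messaging app has shrunk and recompressed the pictures, leaving too little detail in the cropped belly for matching. Wriggling would give blurred or bent newts, and any blur would show on her phone too.

Ask her to keep everything on the phone and transfer the originals from her camera roll, by cable or through a shared drive at original quality. Sending them as documents or in a zip file also avoids the compression. Check that they arrive at about 4 MB, then crop and match five or so familiar animals. If those work, redo the whole week. Remove the compressed copies from the catalogue first, along with any new identities they created, since these would inflate your population estimate.

If the originals also fail, compare them at full zoom with earlier pictures of the same animals. Curved or twisted bodies would support her explanation, and choosing another frame or straightening the belly with ImageJ's Straighten tool should help.

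If she took the pictures with the app's own camera, there may be no full-size versions, though it is worth getting whatever her phone holds. Even then, crested newt blotches are bold enough that you can probably match most by eye, narrowing the candidates by sex and pond and having a second person confirm. Record doubtful animals as unidentified, and only consider trapping again if many remain and your analysis depends on that session.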